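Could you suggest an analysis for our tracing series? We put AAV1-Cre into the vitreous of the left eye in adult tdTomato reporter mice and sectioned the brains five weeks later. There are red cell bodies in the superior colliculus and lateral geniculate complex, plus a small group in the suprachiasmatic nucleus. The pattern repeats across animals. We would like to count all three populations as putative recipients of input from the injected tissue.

Very little Cre is needed to switch a reporter fully on, so a red cell cannot tell you which infected neurons supplied it. What matters is where the virus could have gone.

That becomes a problem with injections into the cerebellar nuclei. Virus there can infect the parabrachial nucleus, probably via the superior cerebellar peduncle, and suprachiasmatic cells are one possible warning sign. Your injection went into the eye, which offers no such route. All three of your regions are also established retinal targets. You can go ahead with your interpretation, and you need no parabrachial screen.

1. Confirm transduction in each injected retina, since uneven coverage will affect your counts.
2. Outline the three regions on both sides using a counterstain and an atlas.
3. Count red somata at a fixed section interval, using a neuronal marker to distinguish them from the surrounding labeled retinal axons.
4. Report ipsilateral and contralateral counts for each mouse.

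Transsynaptic transfer is incomplete, so present the labeled cells as a sample of the neurons receiving retinal input.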